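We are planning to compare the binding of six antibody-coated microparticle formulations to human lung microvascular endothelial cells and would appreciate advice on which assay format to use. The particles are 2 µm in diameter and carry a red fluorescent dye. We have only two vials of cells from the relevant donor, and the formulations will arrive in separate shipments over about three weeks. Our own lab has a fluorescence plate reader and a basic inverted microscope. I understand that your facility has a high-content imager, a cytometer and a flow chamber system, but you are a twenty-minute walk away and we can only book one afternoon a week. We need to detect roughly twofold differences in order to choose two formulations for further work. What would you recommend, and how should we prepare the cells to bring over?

I'd recommend a static 96-well binding assay, run and fixed in your lab, then brought to our high-content imager. It uses few cells, resolves individual 2 µm particles and distinguishes aggregates, so twofold differences should be readily detectable.

Expand one vial and freeze early-passage aliquots, keeping the second in reserve. If the formulations store well, test all six together on three separate days. Otherwise, test each at the same age on passage-matched cells, with a stable reference particle on every plate.

Seed about 10,000 to 15,000 cells per well in coated, black, clear-bottom plates and grow to confluence. If your target is inducible, stimulate first, typically with 10 ng/mL TNF. Start with 10, 30 and 100 particles per cell in triplicate for 30 minutes at 37°C, including isotype-coated particles and cell-free wells. Count each shipment yourselves, since concentration errors can mimic binding differences.

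Wash three times, fix in 4% formaldehyde for 15 minutes and stain with Hoechst, checking beforehand that the dye tolerates fixation. Bring plates in PBS, sealed and wrapped in foil. They should keep for a week at 4°C.

Your plate reader is a reasonable fallback if a dilution series shows sufficient sensitivity. Cytometry requires detachment, which can dislodge particles. Save the flow chamber for your two finalists, if they must bind under shear.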